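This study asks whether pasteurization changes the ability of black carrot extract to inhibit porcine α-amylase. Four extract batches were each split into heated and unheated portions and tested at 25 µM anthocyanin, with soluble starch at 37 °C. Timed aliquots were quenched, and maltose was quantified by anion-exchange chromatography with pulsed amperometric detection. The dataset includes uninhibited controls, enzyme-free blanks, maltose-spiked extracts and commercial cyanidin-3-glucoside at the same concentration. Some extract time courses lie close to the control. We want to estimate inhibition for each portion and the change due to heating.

Rates will be analyzed as measured. Black carrot preparations can conceal inhibition when activity is read as chloronitrophenol absorbance at 405 nm, because they can inflate the apparent product signal in a way that blanks do not remove. Null results from that assay need non-optical confirmation. Here, maltose was separated and detected electrochemically, so the rates are already independent of color and no calorimetry is planned.

1. We will convert peak areas to maltose concentrations using the calibration standards, and confirm recovery in the spiked extracts as routine quality control.
2. We will subtract the corresponding enzyme-free blank at each time point, to account for sugar brought in with the extract or starch.
3. We will estimate initial rates by linear regression over the early, straight part of each time course, applying the same rule for choosing that interval to all samples.
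4. We will express inhibition as 100 × (1 − v/v0), where v is the sample rate and v0 is the uninhibited rate from the same session.
5. The primary outcome will be heated minus unheated inhibition within each batch. We will show all four differences, with their mean and its 95% confidence interval. This pairing matters most, because variation between batches could otherwise obscure the effect of heating. Aliquots will not be counted as independent replicates.
6. Portions indistinguishable from the control will be reported as showing no detectable inhibition at 25 µM, with intervals indicating how much inhibition remains plausible. They will stay in the paired analysis at their measured values.
7. Because laboratories have reached mixed conclusions about the potency of black carrot extract, we will check our own material by verifying its anthocyanin concentration and comparing it with the cyanidin-3-glucoside runs.

Conclusions will be restricted to this enzyme, substrate, pH and dose. With only one inhibitor concentration, we will not estimate inhibition constants or assign a mechanism.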